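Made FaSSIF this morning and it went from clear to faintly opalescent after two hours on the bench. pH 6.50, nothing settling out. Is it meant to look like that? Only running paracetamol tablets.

Yes, that's how it should look. FaSSIF normally turns slightly opalescent as the bile salt and lecithin settle into colloidal particles large enough to scatter light, which is why the usual instructions have you stand it for two hours. With the pH at 6.50 and nothing settling, it's ready to use.

Warm it to 37 °C and carry on, using it within 48 hours of making it. If you're reading the paracetamol by UV, filter the samples and use the same batch of medium, equally diluted, for the blank and standards to cancel the background.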